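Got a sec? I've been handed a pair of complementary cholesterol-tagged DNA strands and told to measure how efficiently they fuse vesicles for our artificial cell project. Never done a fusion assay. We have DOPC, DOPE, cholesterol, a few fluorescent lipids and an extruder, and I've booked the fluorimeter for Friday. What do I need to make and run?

Start with a FRET lipid-mixing assay, which is very doable by Friday. Check that your dyes include a pair such as NBD-PE and rhodamine-PE. Also check that the strands pair like a zipper, with both cholesterols at the same end of the duplex, since anchors at opposite ends mostly just dock vesicles.

On Thursday, make two batches of DOPC/DOPE/cholesterol at 50:25:25 mol%, one plain and one with 1.5 mol% of each dye. Make a third with 0.3 mol% of each to mimic complete mixing. Dry about 2 µmol of each from chloroform, leave under vacuum for two hours, and hydrate in 1 mL of 10 mM HEPES, 150 mM NaCl, pH 7.4. Freeze and thaw five times, extrude 21 times through 100 nm pores, and refrigerate in the dark.

On Friday, incubate the labelled vesicles with one strand and the plain ones with the other for 30 minutes, at about one DNA per 500 lipids. Excite at 460 nm and read at 535 nm, at 25 °C. Record a baseline with labelled vesicles, add a fourfold excess of plain ones to reach 0.1 mM total lipid, and follow for 45 minutes. Run triplicates, plus controls with no DNA and with the same strand on both populations.

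Percent lipid mixing is the rise above the dilution-corrected baseline, divided by the gap between that baseline and your third batch at the same total lipid. Finishing with 0.2% Triton is a handy loading check, although it alters NBD brightness. Don't be disappointed by 10 to 20%. If you see nothing, try more DNA and 37 °C, bearing in mind that single cholesterol anchors can hop between vesicles.

Lipid mixing doesn't prove that the interiors join, which matters for artificial cells. Order terbium chloride and dipicolinic acid for a follow-up, loading them into separate populations with EDTA outside to suppress signal from leakage. Expect a lower number there.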